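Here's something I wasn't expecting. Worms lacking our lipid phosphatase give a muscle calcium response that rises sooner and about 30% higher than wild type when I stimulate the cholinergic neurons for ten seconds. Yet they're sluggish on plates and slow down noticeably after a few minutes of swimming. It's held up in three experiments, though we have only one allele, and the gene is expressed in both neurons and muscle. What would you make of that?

My best guess is a presynaptic vesicle recycling defect, with muscle that has become more excitable in compensation. That would give a brisk early response but poor endurance, and ten seconds may be too short to show the failure. A larger peak need not mean more release. Synaptojanin (unc-26) is a precedent for a lipid phosphatase being needed in recycling.

The main alternative is a direct effect on muscle excitability or calcium handling. Excess initial release that drains the vesicle pool is also possible, as is weaker GABA inhibition. First check raw baseline fluorescence, since a lower baseline inflates ΔF/F.

I'd then stimulate for about two minutes (less for single worms) and retest after a rest, looking for faster rundown and slower recovery. Divide each ΔF trace by its own peak, so that the larger response doesn't hide the decline. Loading and priming defects also fatigue early, so calling it recycling would take electrophysiology or electron microscopy. Compare responses to submaximal levamisole too, because an enhanced response suggests more responsive muscle, though not why. The deciding experiment is rescue in neurons versus muscle. If neuronal expression corrects both the calcium response and the swimming, the muscle change is secondary, whereas muscle rescue places the defect there. The two phenotypes could also rescue separately.

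Three experiments make the effect credible, but with one allele it could still be a background mutation, so outcross and get a second allele or genomic rescue. Including a catalytically dead rescue construct would tell you whether the phosphatase activity matters.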